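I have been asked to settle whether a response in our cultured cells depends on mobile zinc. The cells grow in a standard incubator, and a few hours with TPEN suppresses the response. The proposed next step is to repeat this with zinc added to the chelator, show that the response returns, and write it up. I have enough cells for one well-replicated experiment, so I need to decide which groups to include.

I would expect that rescue even if zinc were irrelevant. TPEN also takes copper. Cells hold Cu(I) tightly, but oxygen converts TPEN-bound Cu(I) to Cu(II), which TPEN grips far harder, so the transfer keeps going. Zinc leaves TPEN slowly and competes for it, so loading shuts down copper capture too.

What I need is a separate test of copper. I will run four groups together: vehicle, TPEN, the membrane-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). Zinc-loaded TPEN gets only spare wells, because it just asks whether the chelator must be unoccupied. A viability pilot, including the loaded complex, will set the doses. If material allows, I will check which metals fell by inductively coupled plasma mass spectrometry.

If PSP-2 mimics TPEN and copper loading cancels that, copper is implicated and I cannot credit zinc. If only TPEN works despite confirmed copper loss with PSP-2, zinc becomes likelier, though manganese and iron remain possible, and I will follow up with zinc imaging. Activity from loaded chelators would suggest effects unrelated to metal removal.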